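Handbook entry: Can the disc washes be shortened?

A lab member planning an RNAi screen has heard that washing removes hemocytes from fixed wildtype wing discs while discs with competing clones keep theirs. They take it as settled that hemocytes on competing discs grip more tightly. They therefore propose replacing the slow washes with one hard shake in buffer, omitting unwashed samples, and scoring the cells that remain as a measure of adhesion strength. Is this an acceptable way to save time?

Do not adopt this shortcut. Tighter grip is the probable explanation, but competing discs may also begin with more hemocytes or protect them in folds. Without unwashed samples, a knockdown that lowers starting numbers looks just like one that weakens attachment. Nor are the retained cells immune to removal, since extended washing depletes competing discs too.

1. Use a fluorescent hemocyte reporter. It lets you see the starting population, which antibody processing would already have thinned.
2. Fix competing and control discs side by side in PBS with 4% paraformaldehyde and 0.05 M EGTA, for 30 minutes at room temperature. Keep the full time, because shorter fixation combined with more numerous, harder washes leaves few cells in either group.
3. Count an unwashed set of each genotype. Include plenty of discs, as these numbers are highly variable.
4. Count further sets after four and ten gentle washes, each lasting 10 minutes in PBS with 0.1% Tween-20. Expect four to remove most, but not all, control hemocytes and to leave more on competing discs. Results are mixed across labs, so verify this before building a screen on it.
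5. Give another set four vigorous washes. Comparing it with four gentle ones separates force from wash number.
6. Work out the competing-to-control ratio in every condition. If it climbs with gentle washing, repeat on fresh discs to confirm unequal retention. If it stays level, washing is not generating the difference. If only vigorous treatment closes the gap, force is implicated and shaking is unsuitable. If no condition shows a gap despite competing clones, the effect does not reproduce here and cannot serve as your readout.
7. Once the gap is confirmed, use one gentle schedule for every RNAi line, so that handling stays comparable. Record unwashed and washed counts together, call the score retention, and send hits on to a separate adhesion assay.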